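How far would you trust a reputation earned by a relative? Copper powder, used to clean sulfur from sediment extracts, degrades some pesticides. Chemists may therefore shun copper granules too, although well-rinsed granules preserve those pesticides well in solvent, probably owing to their smaller surface.

Similarly, monkeys often reject HIV antibodies delivered by gene therapy, yet a part-mouse antibody can keep working for months. Possibly the HIV antibodies' heavy mutation makes them poor guides. In both fields, one group's habits get mistaken for a law, which brings me to your plan.

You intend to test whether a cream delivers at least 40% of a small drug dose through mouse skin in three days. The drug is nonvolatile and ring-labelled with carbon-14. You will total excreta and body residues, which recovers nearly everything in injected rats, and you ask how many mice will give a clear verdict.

Your rats are the relatives here, lending mice a reputation for exhaling nothing. If it is undeserved, every total will be low, and extra animals could merely make you more confident in rejecting a good cream.

Unlike those two forecasts, yours errs toward too little caution. Rats cannot justify leaving mouse breath uncollected, ring label or not, and oral mouse data cannot bound a dermal loss. Roughly a quarter of the label absorbed from a low skin dose can leave as CO₂, though that figure is uncertain and the cause unknown. Run a full three-day pilot with your cream in sealed flow-through chambers, using two isopropanol and then two 1 N sodium hydroxide traps on ice. Include exhaled label in each animal's total, and calculate group size from the spread of those totals.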